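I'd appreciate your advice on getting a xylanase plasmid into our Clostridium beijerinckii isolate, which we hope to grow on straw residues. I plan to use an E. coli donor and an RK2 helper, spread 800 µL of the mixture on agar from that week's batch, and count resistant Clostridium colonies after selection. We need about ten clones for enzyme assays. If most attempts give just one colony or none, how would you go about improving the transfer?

Each colony you count comes from a recipient that touched a donor on the mating plate, received the plasmid and survived, so the count can reflect plate conditions as well as cell numbers. In helper-assisted matings into one C. ljungdahlii strain, recently poured agar and a large spreading volume both reduce yield. Simply repeating your protocol would leave those two factors unexamined.

If your counts are poor, do this:

1. Set aside rich, antibiotic-free plates for about two weeks, and make sure they are well dried and anaerobic.
2. Divide one concentrated mating mixture into portions containing equal numbers of cells.
3. Spread one in 800 µL on your regular agar and the other in 100 µL on the aged agar.
4. Incubate and select them identically, then count transconjugants.

Is this certain to help? No. You can rely on the benefit in that C. ljungdahlii system, but for your isolate it is only worth a try, which is why your own protocol runs beside it. Make your assay clones with whichever condition yields more.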